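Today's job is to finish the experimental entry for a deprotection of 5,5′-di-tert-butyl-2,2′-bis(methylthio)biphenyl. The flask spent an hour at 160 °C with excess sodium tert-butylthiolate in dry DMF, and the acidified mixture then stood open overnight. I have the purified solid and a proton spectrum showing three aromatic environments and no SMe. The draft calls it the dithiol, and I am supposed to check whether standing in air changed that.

I must count the sulfurs before thinking about air. These conditions can strip one out and deliver chiefly the dibenzothiophene, which would also show three aromatic environments and no SMe. I will run soft-ionization HRMS and compare against neutral masses of 330.148 for the dithiol, 328.132 for the disulfide and 296.160 for the dibenzothiophene. A strongly deshielded, finely split bay proton would be an early hint of the last. That is my leading guess, but the reaction is sparsely documented, so the entry will follow the measured formula.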